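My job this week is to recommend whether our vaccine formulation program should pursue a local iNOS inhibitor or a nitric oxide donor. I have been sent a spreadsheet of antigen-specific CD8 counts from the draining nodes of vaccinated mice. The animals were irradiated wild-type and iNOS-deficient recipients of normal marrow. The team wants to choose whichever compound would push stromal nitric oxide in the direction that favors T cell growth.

My recommendation depends on the effect's direction, which these counts could reverse. After irradiation, deficient hosts may stop trapping lymphocytes in inflamed nodes, even when intact knockouts swell normally. That possibility is thinly documented but testable. I will request vaccinated and unvaccinated mice for each chimera and each unirradiated genotype, then calculate each group's vaccinated-to-unvaccinated ratio of geometric mean node cellularity. If deficient hosts stay near one while controls swell, these data justify neither compound. I will choose only if swelling is comparable and the specific response agrees with unirradiated mice.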